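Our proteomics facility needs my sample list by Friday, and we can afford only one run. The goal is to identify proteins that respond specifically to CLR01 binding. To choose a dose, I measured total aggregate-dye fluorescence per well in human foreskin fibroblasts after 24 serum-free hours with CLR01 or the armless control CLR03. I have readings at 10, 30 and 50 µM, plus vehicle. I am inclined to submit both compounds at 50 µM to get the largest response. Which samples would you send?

I would send vehicle and both compounds at the highest dose that the cells tolerate for both, which may be near 15 µM. CLR03 can be harder on cells than the tweezer itself. In your conditions, anticipate declining MTT viability above about 16.7 µM for CLR03, with little change for CLR01 through 50 µM. Your proposed contrast could fill the protein list with stress responses to the control. Loading equal protein or correcting for cell number would leave those responses in place.

1. Before Friday, run both compounds at 5, 10, 15, 20, 30 and 50 µM. Use the batches, density, medium and exposure intended for the facility. Pair MTT with a nuclear count, since metabolism can change without cell loss. This step matters most, because the threshold is poorly established and 30 µM is only under suspicion.

2. Choose an acceptance level beforehand, such as 90% of vehicle, and assign each compound its maximum. If CLR03 passes at 50 µM along with CLR01, your original design is fine. If you cannot run the check, do not exceed 16.7 µM CLR03.

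3. Reassess the dye results using only tolerated pairs, and add a 15 µM pair. Cell loss inflates the CLR01-to-CLR03 signal ratio by about one divided by the surviving fraction. Losing a fifth of the control cells would thus raise it by a quarter and understate inhibition.

4. Verify that CLR03 matches vehicle for both fluorescence and cell count at your chosen dose. Step down if both are reduced. Avoid rescuing the cultures with serum, since 20% fetal calf serum blocks CLR01's antiviral effect and could interfere here as well.

5. If the budget allows, include 50 µM CLR01 for comparison with vehicle, and measure viability in sister cultures. The low-dose CLR03 samples cannot serve as its match. Describe proteins that change only at this dose as CLR01-responsive, with their dependence on binding still untested.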